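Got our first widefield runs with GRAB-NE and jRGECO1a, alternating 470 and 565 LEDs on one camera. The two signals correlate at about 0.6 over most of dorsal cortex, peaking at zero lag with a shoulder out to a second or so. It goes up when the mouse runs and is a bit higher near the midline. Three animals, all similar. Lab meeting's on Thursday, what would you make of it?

My first suspect is shared hemodynamics. Blood absorbs light in both channels, and running dilates vessels, which could give this pattern in every animal. Real coupling is plausible too, since norepinephrine and cortical activity both track arousal. Crosstalk can also add zero-lag correlation: 470 excites jRGECO1a, and violet light from a 565 LED can leak through its bandpass and excite GRAB-NE.

Before Thursday:

- Map the correlation against the vasculature. Hotspots over vessels and the sagittal sinus suggest blood.
- Average around running onsets, looking for a shared, delayed dip.
- Recompute during stillness, after motion correction and vessel masking.
- Image green-only and red-only samples. If a 450 nm longpass on the 565 LED removes green signal from the red frames, keep it and rerecord.

Next, add reflectance frames near 530 and 625 nm to correct each channel, and run a mouse expressing the nonbinding GRAB-NE mutant with jRGECO1a (GFP is a reasonable fallback). Similar correlation there would indicate artifact. Avoid regressing one channel against the other, which also removes shared biology.

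I'd present 0.6 as reproducible but uncorrected.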